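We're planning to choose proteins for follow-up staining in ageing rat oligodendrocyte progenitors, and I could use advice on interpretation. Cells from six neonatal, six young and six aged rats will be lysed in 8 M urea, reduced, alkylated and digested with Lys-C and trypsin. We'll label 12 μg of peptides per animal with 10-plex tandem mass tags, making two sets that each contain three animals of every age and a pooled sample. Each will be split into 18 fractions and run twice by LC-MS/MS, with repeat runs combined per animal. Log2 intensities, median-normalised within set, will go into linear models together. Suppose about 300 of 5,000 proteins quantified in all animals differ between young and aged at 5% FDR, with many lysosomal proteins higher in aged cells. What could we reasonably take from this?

The first thing I would consider is the split between two sets. A protein can be measured through different peptides or at different points in their elution in each set, giving offsets that median normalisation will not remove. To create an age difference, however, those offsets would have to fall unevenly on the ages. With three animals of each age in each set, they cancel from the young versus aged comparison, and your proteins are quantified in every animal. If left out of the model, they inflate the residual variance, which tends to cost you hits rather than create them. Including set as a term should recover that power, and you can also see whether both sets agree in direction.

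Co-isolation of peptides is another consideration, because it pulls reporter ratios towards one. Your fractionation reduces this, and what remains would mostly understate the changes. It would not produce a coordinated lysosomal rise.

Finally, isolates from aged brain could carry more microglia, which are rich in lysosomes. That would need an appreciable, consistent shift in purity, and nothing you describe points to one. It would also bring markers such as IBA1 and CD11b up with it, which you can check in the data you will already have.

You could reasonably conclude that about 300 proteins differ in relative abundance between young and aged progenitor preparations, with roughly 15 or fewer expected to be false, and that increased lysosomal protein abundance is a feature of the aged cells. This is a sound basis for staining. Choose proteins with larger changes, several unique peptides and good antibodies, and co-stain with PDGFRα or NG2 to place the signal in progenitors. The data won't tell you whether lysosomes work better or worse, since both greater production and impaired clearance could raise these proteins.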